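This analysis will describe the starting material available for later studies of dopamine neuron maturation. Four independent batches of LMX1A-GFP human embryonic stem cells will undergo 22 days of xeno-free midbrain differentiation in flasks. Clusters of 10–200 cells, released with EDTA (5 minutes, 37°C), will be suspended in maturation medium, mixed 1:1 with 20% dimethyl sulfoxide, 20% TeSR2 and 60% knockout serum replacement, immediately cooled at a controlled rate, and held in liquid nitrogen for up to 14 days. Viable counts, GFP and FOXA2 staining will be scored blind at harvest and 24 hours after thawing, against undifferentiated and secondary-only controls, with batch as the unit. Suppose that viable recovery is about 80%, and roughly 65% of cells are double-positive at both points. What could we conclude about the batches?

Let's start with what slow freezing relies on. It works best on suspended cells, where cryoprotectant can enter and water can leave quickly. Our 1:1 mix gives the usual 10% dimethyl sulfoxide, but we have clusters and we cool immediately. Could their centres be unprotected? A 200-cell cluster is roughly 60 to 80 micrometres across, so its centre is only three or four cells from the surface. Equilibration takes seconds to a few minutes, and controlled cooling leaves longer than that before ice forms. These clusters are small enough to behave much like a suspension.

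Next we ask whether freezing selectively kills the progenitors. From 100 viable cells, 65 of them double-positive, we recover 80, of which 52 are double-positive. That is 80% recovery for both the wanted cells and the rest. Counting at 24 hours captures much of the delayed death that an immediate count would miss. Some division could flatter recovery, but hiding a large selective loss would require substantial, conveniently matched regrowth within a day of thawing, which is unlikely.

Could the cells have changed identity while staying green? GFP can persist for a day after its promoter shuts off, so it would be weak evidence alone. However, endogenous FOXA2 is also retained, and brief cryoprotectant exposure is unlikely to undo 22 days of patterning. Essentially no biology proceeds during the time in liquid nitrogen.

We can conclude that the batches contain about 65% LMX1A-reporter and FOXA2 double-positive cells, consistent with midbrain floor plate progenitors, and that they survive this freezing procedure with good recovery and no evident change in that proportion. We can plan on roughly 52 double-positive cells per 100 viable cells frozen. That makes them reasonable starting material, with their ability to become functional dopamine neurons left for the maturation studies to establish.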